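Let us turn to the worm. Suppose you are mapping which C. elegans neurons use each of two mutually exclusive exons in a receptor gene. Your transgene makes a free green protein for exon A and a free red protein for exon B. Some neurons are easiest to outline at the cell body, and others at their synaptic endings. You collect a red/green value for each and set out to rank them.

One neuron can give different color ratios in different places, even when both proteins diffuse freely. In larval fly motor neurons, the majority exon can look more dominant at terminals. We do not know why, and the evidence covers just one gene, so in worms you check for a shift in either direction. Otherwise your ranking might partly record where you drew the outlines.

So rank cell bodies against cell bodies and endings against endings. Then exchange the colors in a second transgene and image both sites again, with settings unchanged. Express every reading as B signal over A signal. At each site, the geometric mean of the two transgenes' readings gives the molar reporter ratio, since the brightness advantage cancels.

Next, worm by worm, divide the ending's ratio by the cell body's and take log2. Does the sign survive the exchange? Then the shift follows the exon. Does it flip? Then suspect color. Finally, try sparser expression and other background estimates, and remember that locating the receptor isoforms themselves takes isoform-specific tags.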